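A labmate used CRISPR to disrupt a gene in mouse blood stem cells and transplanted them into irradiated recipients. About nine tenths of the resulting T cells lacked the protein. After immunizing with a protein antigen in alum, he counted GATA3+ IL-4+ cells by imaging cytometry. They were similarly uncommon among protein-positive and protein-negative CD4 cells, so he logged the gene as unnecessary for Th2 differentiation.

That entry could label an essential gene as dispensable. Th2 differentiation feeds on IL-4 from other responding T cells, so a few unedited cells may fail along with the edited majority.

He should repeat the transplant, mixing edited cells 1:1 with congenically marked, control-edited cells to make about 55% competent. After at least eight weeks, he should immunize and compare donors within each recipient, excluding host cells. Knockout cells that stay impaired beside responding controls have an intrinsic defect. If controls also fail, he must dilute the edited cells further.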